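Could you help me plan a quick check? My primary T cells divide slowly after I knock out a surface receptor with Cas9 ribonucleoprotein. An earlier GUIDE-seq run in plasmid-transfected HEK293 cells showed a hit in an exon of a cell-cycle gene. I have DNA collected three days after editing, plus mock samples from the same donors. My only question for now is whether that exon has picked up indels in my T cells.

Hits like yours arise when a short DNA tag is captured at a break in the cell line. The resulting list can omit sites edited in primary cells, so judging overall specificity would mean sequencing computational predictions in your T cells too. You are asking about one named exon, however, and omissions elsewhere cannot change that answer.

Go ahead with a single amplicon spanning the cut site. Sequence it deeply and compare each donor's indel fraction with the matching mock. Report the result for that exon alone, with your detection limit.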